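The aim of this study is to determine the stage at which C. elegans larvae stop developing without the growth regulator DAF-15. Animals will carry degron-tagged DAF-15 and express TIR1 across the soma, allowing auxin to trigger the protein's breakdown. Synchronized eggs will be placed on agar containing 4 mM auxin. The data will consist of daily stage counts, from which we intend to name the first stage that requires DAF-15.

Arrest stage will be determined separately on two auxins, IAA and K-NAA, and the counts will not be pooled. In larvae with somatic TIR1, DAF-15 depletion causes arrest one stage earlier on IAA, so K-NAA alone would place the requirement too late. Because the mechanism is unresolved, we will not interpret the gap as a measure of remaining protein.

Each egg preparation will be shared among 4 mM IAA from a 400 mM ethanol stock, 1% ethanol, 4 mM K-NAA and unsupplemented agar. The parent strain, which has TIR1 but no tagged protein, will receive the same treatments. At least 100 animals per strain and treatment will be followed for four days.

For each group, we will divide the number arrested at each stage by the number scored, and inspect the gonads of any adults. Arrest will be attributed to depletion only if the parent and the auxin-free groups develop normally. Any difference between auxins will be confirmed on freshly poured plates.

We will report each arrest stage with its auxin and dose, and conclude that DAF-15 is needed no later than the earliest reproducible arrest.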